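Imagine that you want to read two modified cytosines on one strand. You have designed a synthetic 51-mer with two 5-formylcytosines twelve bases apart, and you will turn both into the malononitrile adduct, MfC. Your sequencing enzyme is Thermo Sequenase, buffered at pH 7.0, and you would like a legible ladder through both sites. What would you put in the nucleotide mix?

If you remember that MfC reads as T, you'll say plenty of dATP. But this enzyme has two choices at each adduct, A and G, and when it chooses A, it pauses. Just how A trips it up is still a puzzle. You get bands that no terminator made, and fewer strands reach your second site.

So help G compete. Drop dATP to 37.5 µM, bring dGTP up to 150 µM, and use 75 µM for each of the others. You'll still see some stops, so load a terminator-free reaction beside your ladder to recognise them.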